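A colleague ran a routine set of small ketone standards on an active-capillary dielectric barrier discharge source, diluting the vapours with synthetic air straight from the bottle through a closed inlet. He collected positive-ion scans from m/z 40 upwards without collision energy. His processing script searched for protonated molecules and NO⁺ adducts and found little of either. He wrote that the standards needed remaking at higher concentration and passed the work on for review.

Check the gas before remaking anything. With only a few ppm of water, the main reagent can be m/z 29, below his scan range. This ion, probably N₂H⁺, still protonates ketones, but releases over 300 kJ/mol and fragments them almost completely. His script therefore misses the signal, since NO⁺ addition does not simply take over. He should record a blank from m/z 10, humidify the carrier and collisionally dissociate the recovered MH⁺. If its main fragments match his original scans, that supports this explanation, which so far rests on limited evidence.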